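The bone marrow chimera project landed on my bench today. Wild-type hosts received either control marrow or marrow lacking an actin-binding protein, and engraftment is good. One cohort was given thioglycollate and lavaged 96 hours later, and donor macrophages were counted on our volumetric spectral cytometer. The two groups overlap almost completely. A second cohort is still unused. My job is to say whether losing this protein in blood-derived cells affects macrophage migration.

I should use the spare chimeras to provoke macrophage exit over four hours, and run transwells however that turns out. The cytometer measures pool size accurately, but halving both entry and the per-cell loss rate leaves a steady pool unchanged. Nobody knows how often that conceals poor motility, so I need to test it here.

1. I'll confirm that our LPS batch clearly lowers counts in control chimeras, since otherwise the assay is unreadable. I'll also fix equivalence margins now.
2. For 80% power, each arm needs about 32s²/(ln Q)² mice, where s is the pilot standard deviation of natural-log counts and Q is the fold difference in retention I want to detect.
3. Every mouse gets 1 mL of 4% thioglycollate intraperitoneally. On day 4, I'll randomize each marrow group to intraperitoneal LPS, 1.25 µg in 250 µL, or PBS.
4. Four hours later, I'll lavage and obtain absolute counts of live donor F4/80-positive macrophages, excluding eosinophils.
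5. Retention is LPS count over PBS count, using geometric means. I'll regress log counts on marrow genotype, treatment and their interaction. Exponentiating the interaction gives Q, mutant over control retention, which should exceed 1 if exit is impaired.
6. From about six LPS-free mice per group, I'll seed 100,000 macrophages in serum-free medium with 0.5% BSA over 5 µm pores, with or without 10 ng/mL MCP-1 beneath. I'll count the undersides at 18 hours and compare each condition separately, because dividing by baseline could erase general slowness.

I'll report altered migration if Q's interval excludes 1 and the transwells concur, and normal migration under these conditions only if both assays' intervals sit inside my margins. Otherwise the answer is inconclusive or assay-specific. Disagreement would send me to viability and LPS-induced cytokines, since death, adhesion, clotting and LPS sensing also affect recovery.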